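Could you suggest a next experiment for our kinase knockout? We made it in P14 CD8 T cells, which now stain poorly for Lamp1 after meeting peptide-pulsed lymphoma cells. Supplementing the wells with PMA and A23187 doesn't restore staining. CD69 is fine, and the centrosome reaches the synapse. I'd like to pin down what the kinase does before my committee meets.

Most people would now study granule fusion, but the drugs bypass only TCR signalling, leaving robust secretion dependent on integrin-mediated contact. Failed adhesion or pulling can spare both CD69 and centrosome movement.

Subtract drugs-only Lamp1 from Lamp1 with drugs plus targets. Losing just that increment suggests defective contact, whereas reduced drugs-only staining suggests defective secretion, if controls respond clearly. Test conjugation by flow, ICAM-1 adhesion and pulling on DNA tension probes before blaming granules. Findings differ among labs, so check whether blocking LFA-1 removes the increment in your controls.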